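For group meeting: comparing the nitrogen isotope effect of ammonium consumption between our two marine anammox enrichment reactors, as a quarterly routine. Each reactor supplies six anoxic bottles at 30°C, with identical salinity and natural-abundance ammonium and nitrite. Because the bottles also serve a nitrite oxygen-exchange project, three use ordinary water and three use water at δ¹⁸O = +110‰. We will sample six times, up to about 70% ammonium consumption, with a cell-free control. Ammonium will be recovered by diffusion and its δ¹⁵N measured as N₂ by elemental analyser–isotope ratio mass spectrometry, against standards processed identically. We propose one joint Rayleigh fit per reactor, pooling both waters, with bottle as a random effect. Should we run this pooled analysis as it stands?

The intended comparison is between reactors, but pooling also assumes that the two waters give the same nitrogen isotope effect and the same measurement response. I need to see whether the label can disturb either.

Could it alter the biology? At +110‰, ¹⁸O rises from about 0.200% to 0.222% of the water's oxygen, or roughly two extra heavy molecules per ten thousand. Even a sizeable rate difference for those molecules would be negligible overall. Salinity and temperature match, and both waters are represented equally in each reactor.

Nitrite will exchange oxygen with the water, which is the purpose of the other project. That exchange moves no nitrogen, though, and the fraction of nitrite carrying ¹⁸O changes too little to affect ammonium consumption.

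The measurement deserves a closer look. If I were analysing N₂O, oxygen isotopes would contribute to the masses used for nitrogen, and a routine correction could misread labelled samples. Here, diffusion separates ammonia from the water and nitrite, and the analyte is N₂ at masses 28 and 29, with no oxygen in it. Could labelled moisture on the trap reach those masses as CO? The analyser oxidises carbon to CO₂ and removes water, with a large excess of its own oxygen. Any trace of CO would carry its ¹⁸O at mass 30, and the accompanying change in ¹⁷O would be a tiny shift in an already trace interference. I see no meaningful route to a bias between waters.

Incomplete diffusion and blanks can shift δ¹⁵N, especially as ammonium falls. However, the standards undergo the same processing, and stopping near 70% consumption leaves the last samples with about 30% of the starting ammonium, avoiding the tail where blanks have most leverage. The cell-free control would reveal abiotic loss.

Finally, the six time points from one bottle are not independent. The bottle random effect addresses this, and since the isotope effect is the Rayleigh slope, I take it to include variation in slope. The resulting comparison describes these two reactors this quarter, which is what the routine needs.

Nothing here gives me a reason to separate the waters or add a control. I would run the pooled analysis as it stands, with one joint fit per reactor.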